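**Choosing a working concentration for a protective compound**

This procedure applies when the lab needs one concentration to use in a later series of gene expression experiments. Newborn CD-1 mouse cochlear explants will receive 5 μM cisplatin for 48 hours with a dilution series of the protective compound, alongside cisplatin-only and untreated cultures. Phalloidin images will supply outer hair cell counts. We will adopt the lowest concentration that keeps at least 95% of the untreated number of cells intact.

The 95% threshold leaves less room than a known counting error. In these explants, this cisplatin exposure leaves somewhat under 10% of outer hair cells with a bundle but no detectable body, so bundle counts could pass too low a concentration.

1. Fix and permeabilize, then stain bundles with 1:1000 TRITC phalloidin. Add 1:1000 rabbit anti-myosin VIIa followed by 1:500 Alexa Fluor 488 anti-rabbit, because bodies need their own label. Include a nuclear dye.
2. Count cells with both structures along fixed, matched lengths in every group. A standard deduction would ignore any change with concentration.
3. Divide each group's mean by the untreated mean, scored identically so that the ratio is fair. Select the lowest concentration reaching 0.95.

*How much can I trust this, and what if the body stain seems to miss cells?* It excludes bundles lacking a detectable body, but its advantage as a measure of actual survival remains unproven. If healthy nuclei lie under those bundles, above the supporting cells, try a second body marker and rescore all groups alike. If doubt remains, take the lowest concentration that passes without the doubtful cells.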